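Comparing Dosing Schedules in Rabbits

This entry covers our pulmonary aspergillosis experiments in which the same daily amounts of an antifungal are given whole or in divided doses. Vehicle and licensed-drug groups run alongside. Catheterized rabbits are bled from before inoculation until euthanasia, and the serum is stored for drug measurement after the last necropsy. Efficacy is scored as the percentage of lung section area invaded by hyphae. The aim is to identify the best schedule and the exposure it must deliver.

The response here is read from tissue sections, and that determines whether the serum can wait. When efficacy is judged by serum galactomannan, baselines must be read before allocation, because some uninfected rabbits have lasting high values that mimic failure and should be replaced. Such background puts no hyphae in the lung. Use ordinary enrollment and batch testing for this protocol.

1. Enroll all rabbits that pass the normal health checks, and randomize them. Antigen screening and extra reserves would add cost without protecting this endpoint.
2. Record actual dosing and bleeding times, and freeze the serum under validated conditions. Exposure estimates depend on accurate times and stable samples.
3. Take sections from the same predefined lung sites in each animal, and score coded slides. This prevents conspicuous lesions or knowledge of treatment from steering the result.
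4. Confirm that vehicle animals show invasive disease. Otherwise, clear lungs in treated animals cannot be credited to the drug.
5. Assay the sera together and fit a pharmacokinetic model. Rabbits on the same dose differ, so each needs its own peak, area under the curve, and time above threshold.
6. Fit E = E0 − Emax × X^H/(X50^H + X^H), using each exposure measure in turn as X. E is the lung score, E0 its untreated value, Emax the largest reduction, X50 the exposure achieving half of it, and H the steepness. Dividing the doses separates these measures, so the best fit indicates which one the schedule should favor.
7. Retain treated animals with high scores. They have visible disease, and omitting them would exaggerate efficacy.
8. Set the target at the exposure that matches the licensed drug's effect at human exposures. This ties the result to a treatment known to help patients.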